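Can a saline injection count as doing nothing? Neurons in the mouse amygdala that respond to painful formalin can be permanently tagged during a drug-controlled window. Open that window too early, and neurons excited by handling and the needle are tagged as well. Saline counts rise, and formalin's effect stands out less.

Any control that evokes the response under study makes the treatment look weaker than it is.

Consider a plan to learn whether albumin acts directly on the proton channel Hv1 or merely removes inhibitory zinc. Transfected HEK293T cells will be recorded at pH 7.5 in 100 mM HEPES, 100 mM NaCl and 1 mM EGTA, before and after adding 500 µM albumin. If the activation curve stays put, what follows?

The "before" recording is itself a treated condition, and whatever that treatment accomplishes cannot be credited to albumin. EGTA is the needle, and albumin the formalin. The chelator alone moves activation about −40 mV, nearly as far as albumin would, probably leaving the voltage sensor no room to respond. An unchanged curve therefore fits both zinc removal and masked direct action. Rejecting binding would be a mistake.

The needle's effect fades with waiting, but EGTA remains in the bath and has to be left out. Measure albumin's effect without chelator, expecting about −45 mV. Then test H140A, a mutant with roughly thirtyfold lower zinc affinity. Zinc removal predicts a diminished response, whereas direct action predicts a preserved one. Complete the case with S3–S4 loop mutations and a FRET assay of association, including an unrelated protein of similar mass.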